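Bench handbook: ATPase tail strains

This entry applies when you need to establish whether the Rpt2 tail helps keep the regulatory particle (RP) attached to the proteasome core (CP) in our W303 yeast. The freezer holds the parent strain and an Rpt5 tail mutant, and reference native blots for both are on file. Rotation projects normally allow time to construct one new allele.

1. Remove all three residues of Rpt2's HbYX motif. This choice matters most. The test uses Nas6 to dissociate weakened proteasomes, and Rpt2 lacking just one residue shows no detectable response, although equivalent Rpt3 and Rpt5 mutants do. The full deletion is viable and supplies adequate 26S.
2. Lyse all three strains with 1 mM ATP and 5 mM magnesium chloride. Avoid ATPγS here, since it conceals dissociation.
3. Add Nas6 at 0, 0.1 and 1 µM, because a loosened interface may hold until challenged. Rpt2 responds less than Rpt5, so go higher if necessary. Wild type tolerates 10 µM.
4. Probe native blots for RP and CP, since gating defects can distort activity stains. Require both fewer doubly capped particles and more free RP than in that strain's untreated lane.
5. Check specificity with Rpn14 in place of Nas6, and separately with ATPγS preincubation. Neither sample should dissociate.
6. Score high-temperature growth with Nas6 overexpressed, because the gel evidence for Rpt2 is only qualitative.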